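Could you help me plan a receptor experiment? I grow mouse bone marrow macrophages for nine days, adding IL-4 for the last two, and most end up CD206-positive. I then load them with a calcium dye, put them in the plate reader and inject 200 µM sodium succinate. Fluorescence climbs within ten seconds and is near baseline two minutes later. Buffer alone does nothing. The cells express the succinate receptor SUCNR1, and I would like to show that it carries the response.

Go straight to testing SUCNR1.

A metabolite's known receptor can be a misleading first suspect when the phenotype takes days of exposure to develop. Cells then have time to turn the compound into something else, as macrophages turn kynurenine into quinolinate. In that case, you would first block the converting enzyme and see whether the product still works. Your cultures are nine days old, but they respond within ten seconds of the injection. That is the timing of a ligand meeting a surface receptor, and it leaves no slow buildup to explain.

1. Run a succinate dilution series, matching pH and sodium across wells. Choose a concentration giving about 80% of the maximum response, so that inhibition will be easy to see.
2. Prepare Sucnr1 knockout and control macrophages side by side. If you use siRNA, use two independent reagents and a nontargeting control, and verify the knockdown.
3. Inject buffer or succinate into each group. Calculate the response as peak fluorescence minus baseline, divided by baseline.
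4. Inject ATP into spare wells. A normal ATP response shows that cells lacking SUCNR1 still hold the dye and can mobilize calcium.
5. Try a second agonist, such as cis-epoxysuccinate. It should reproduce the transient in control cells and fail in the knockout. If you also use an antagonist, check that it works on the mouse receptor.
6. Repeat with cells from separate mice, counting each mouse as one replicate. Check CD206 as well, in case losing the receptor has altered polarization.

The comparison in step 3 matters most. If removing SUCNR1 abolishes the succinate signal while the ATP signal survives, you can attribute the calcium transient to that receptor.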